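When does a second test add almost nothing to the first? Consider mice making a long proline-arginine repeat protein. Antibodies against its tag and against its repeat can both leave tissue sections blank, although denatured extracts contain the protein. It possibly adopts a shape that antibodies miss, and both stains need an accessible target.

Consider also a fluorescent reporter that accidentally retains a scrap of the native protein. An antibody used to validate it may bind that scrap. Fluorescence and staining then coincide even in the wrong cells, because they come from one molecule. In each case, a single fault can decide both answers.

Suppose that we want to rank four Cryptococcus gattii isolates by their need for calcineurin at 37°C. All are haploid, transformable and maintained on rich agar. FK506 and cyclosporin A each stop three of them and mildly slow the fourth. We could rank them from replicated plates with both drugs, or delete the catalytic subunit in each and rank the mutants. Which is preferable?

The first option confirms one result with another that has similar prerequisites, so one obstacle could spoil both. As the two antibodies must reach their epitopes, the two drugs must enter the cell, escape efflux and find enough binding protein. Their partners differ, but both can fall short in one isolate, for reasons still untested. The sensitive isolates show only that the stocks work. The fourth would appear less dependent than it is.

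Choose deletion, which, like the independent marker needed for the reporter, bypasses the doubtful step. Expect it to damage the fourth isolate more than either inhibitor does. Make two independent mutants per background, spot fivefold dilutions, and compare each with its untreated parent after 48 hours at 37°C, allowing for defects at 24°C. A mutant's advantage on agar may disappear in liquid, so settle the ranking with triplicate shaken growth curves at both temperatures for up to 96 hours.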